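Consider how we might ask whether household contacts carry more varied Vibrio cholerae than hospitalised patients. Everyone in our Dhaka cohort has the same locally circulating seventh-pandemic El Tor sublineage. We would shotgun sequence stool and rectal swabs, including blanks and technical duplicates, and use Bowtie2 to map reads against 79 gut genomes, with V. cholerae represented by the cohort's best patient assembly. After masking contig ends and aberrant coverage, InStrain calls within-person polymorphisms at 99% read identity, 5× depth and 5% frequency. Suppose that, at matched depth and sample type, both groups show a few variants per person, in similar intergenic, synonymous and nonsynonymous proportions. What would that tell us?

We would read this as showing that contacts and patients both carry nearly clonal V. cholerae populations, with no sign of greater diversity in contacts. Because depth and sample type are matched, the two groups had a similar chance of revealing any variants present.

We might wonder whether mapping everyone to one patient's assembly could create false variants, especially between genes. For that to matter, the other strains would have to differ enough from the reference for their reads to align incorrectly. Members of one local seventh-pandemic sublineage typically differ by a handful to a few tens of substitutions across about four million bases, so almost every read will match its proper location exactly, apart from sequencing error. Where a strain does have a fixed difference, essentially all its reads carry that base, and InStrain records a substitution rather than a within-person polymorphism. Repeats and variable mobile elements are more awkward, but masking contig ends and aberrant coverage removes much of that sequence, and both groups share the same lineage and reference. Reference divergence is thus too small to explain the result.

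The straightforward reading holds. At frequencies of 5% and above, and at the depth we achieved, household contacts carry no detectably more varied V. cholerae than hospitalised patients, and the few variants we find show no evident shift among intergenic, synonymous and nonsynonymous classes.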